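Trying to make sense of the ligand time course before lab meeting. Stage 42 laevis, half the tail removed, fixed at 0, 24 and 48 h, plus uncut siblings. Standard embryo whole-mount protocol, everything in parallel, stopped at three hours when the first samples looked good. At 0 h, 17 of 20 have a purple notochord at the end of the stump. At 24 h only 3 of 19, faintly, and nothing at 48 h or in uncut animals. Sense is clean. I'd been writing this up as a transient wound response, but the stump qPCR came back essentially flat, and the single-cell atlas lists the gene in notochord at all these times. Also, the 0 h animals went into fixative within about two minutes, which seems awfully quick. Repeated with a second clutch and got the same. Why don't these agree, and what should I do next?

Your in situ is most likely reporting probe access. By stage 42 the notochord has a tough sheath that an embryo protocol penetrates poorly. Amputation opens it, and by 24 h the wound has sealed. Two minutes is too short for that much new transcript, so the 0 h signal was already there, as the qPCR and atlas suggest. A clean sense control and a second clutch wouldn't expose this.

To test it, take fixed uncut, 24 h and 48 h animals and cut half of each group through the notochord with a fresh blade before proteinase K. For regenerates, cut just behind the original amputation plane, on the trunk side, and keep both pieces. Process them alongside 0 h samples. Purple at the new cuts, especially in animals never wounded alive, settles it. Include a known notochord probe such as col2a1.

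Then set your conditions on healed tails, since three hours was set by your most accessible tissue. Try 15 minutes of proteinase K (start at 10 µg/mL, room temperature), 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. These timings may need adjusting, so check that the fin and regenerate survive and matched sense controls stay clean.

Access may still be unequal, so don't read intensity as abundance. For the real time course, hybridize on sagittal sections, which also give you an answer if recutting is ambiguous. Sections could also reveal a local change diluted out in stump qPCR.

At lab meeting, I'd drop the transient wound response and say that expression looks steady, with an access test pending.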